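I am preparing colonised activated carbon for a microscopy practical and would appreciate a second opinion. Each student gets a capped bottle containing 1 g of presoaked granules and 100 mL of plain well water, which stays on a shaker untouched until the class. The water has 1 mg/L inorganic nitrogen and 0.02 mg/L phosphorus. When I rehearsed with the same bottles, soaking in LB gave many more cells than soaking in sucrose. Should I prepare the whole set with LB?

Yes, use LB. Bottle results can mislead when the carbon is destined for a flowing column, where fresh water keeps supplying minerals and adsorbed sucrose can do better. Your granules stay in the same 100 mL throughout. Total supply is concentration × volume, or 0.1 mg nitrogen and 0.002 mg phosphorus, far below the roughly 1.2 mg and 0.26 mg needed for 10 mg of sugar carbon. LB supplies the missing elements, and your rehearsal matches the real conditions. Soak, rinse briefly and fill the bottles as you did before.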